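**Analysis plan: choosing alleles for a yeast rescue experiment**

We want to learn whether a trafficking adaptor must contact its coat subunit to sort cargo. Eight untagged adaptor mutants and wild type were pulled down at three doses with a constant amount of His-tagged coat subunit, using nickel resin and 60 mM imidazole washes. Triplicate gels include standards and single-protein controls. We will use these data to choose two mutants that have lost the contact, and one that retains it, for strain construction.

**Selection measure.** Alleles will be chosen on adaptor recovered at fixed coat input. After converting bands to pmol with each protein's standards, we will calculate, at each dose:

Score = (mutant with coat − mutant alone) / (wild type with coat − wild type alone).

**Rationale.** Bound adaptor may help the coat subunit withstand imidazole. Dividing by recovered coat would then inflate the scores of weak binders, doubling them if only half as much coat remained. We could mistake an impaired allele for our binding-competent control, and read its failure to rescue as evidence of a second adaptor function.

**Denominator check.** Coat recovery will be graphed separately against dose for each allele. We will permit division by it only if it agrees with the coat-only control within random scatter. We will also calculate both rankings and flag any choice that changes.

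**Decision.** The two consistently lowest scorers and the mutant nearest wild type will advance. Because scores combine binding with retention, we will confirm these three by capturing biotinylated adaptor before building strains.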